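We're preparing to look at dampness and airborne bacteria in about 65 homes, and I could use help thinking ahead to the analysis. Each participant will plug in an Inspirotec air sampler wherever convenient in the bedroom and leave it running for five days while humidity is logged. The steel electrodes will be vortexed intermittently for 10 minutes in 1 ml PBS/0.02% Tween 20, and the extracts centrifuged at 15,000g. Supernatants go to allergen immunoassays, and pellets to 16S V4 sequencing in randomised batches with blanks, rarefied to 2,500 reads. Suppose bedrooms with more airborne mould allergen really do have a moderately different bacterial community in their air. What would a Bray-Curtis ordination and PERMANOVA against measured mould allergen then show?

Letting participants choose the socket makes me think first about height. A sampler near the floor may catch more coarse, resuspended dust, affecting both bacteria and allergens. To erase or manufacture an association, though, placement would need to rival the differences between homes or track their mouldiness. Five days of room mixing should smooth much of the local variation, many sockets sit at similar heights, and allergen levels vary widely between homes. I expect modest extra noise, and would simply record the height.

Low biomass is my other concern, because reagent DNA could make the homes look alike. It would have to supply a large share of the reads, however, and five days of sampling an occupied bedroom should usually exceed that background. The blanks will reveal exceptions, and randomised batches keep contamination from lining up with allergen. Bray-Curtis is driven mainly by abundant taxa, which 2,500 reads capture adequately.

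That leaves the ordinary variation from occupants, pets and ventilation, which will probably dominate the first ordination axes. PERMANOVA uses the whole distance matrix, so it can detect a consistent shift that those axes barely display.

Given a real, moderate difference, I would expect heavily overlapping points with perhaps a gentle gradient by mould allergen, and a probably significant PERMANOVA explaining roughly 3 to 6% of the variation, against about 1.6% expected by chance for one predictor in 65 homes. I would model log allergen, or detected versus undetected if many values fall below the assay limit, and would not read the lack of separate clusters as a negative result.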